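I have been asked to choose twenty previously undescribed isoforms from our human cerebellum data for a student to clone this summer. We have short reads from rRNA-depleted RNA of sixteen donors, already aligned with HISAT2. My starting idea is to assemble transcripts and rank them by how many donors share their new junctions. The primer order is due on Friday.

My ranking could favor introns that never existed. HISAT2 can split unspliced reads between nearby similar repeats, with convincing motifs and overhangs, and donors share those repeats. Depleted brain libraries suffer several times more than poly(A) libraries. Before assembling, I will run EASTR on each sample and the guide annotation. It tests whether the sequences around both splice sites resemble each other and occur repeatedly in the genome. I will remove alignments supporting flagged junctions, then assemble and rank. Survivors remain unproven, so the student should confirm them by RT-PCR.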